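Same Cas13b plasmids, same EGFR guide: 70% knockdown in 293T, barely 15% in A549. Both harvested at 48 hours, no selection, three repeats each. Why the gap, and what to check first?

Delivery is the likeliest reason. A549 usually transfects much less efficiently than 293T, and without selection the untransfected cells mask the knockdown. If 20% of cells take up the plasmids and each loses 70% of its EGFR, you'd measure just 14%.

First measure the transfected fraction in both lines by flow, using your vector's fluorescent marker or a GFP plasmid at about a tenth of the DNA. If you can, sort the positive A549 cells and run qPCR against equally sorted non-targeting controls. Good knockdown in those cells settles it.

To improve delivery, try Lipofectamine 3000 at 70 to 80% confluence, starting with 500 ng DNA and 0.75 to 1.5 µl reagent per well of a 24-well plate, or use nucleofection. Putting Cas13b and the guide on one plasmid also helps. For repeated experiments, I'd use lentivirus and selection.

If the positive cells still knock down poorly, suspect less Cas13b per cell, since 293T expresses plasmids exceptionally well and A549 has more EGFR to clear. Stain for the Cas13b tag, use a strong promoter such as EF1α, and try two or three more guides. If you're measuring protein, check mRNA too and extend to 72 to 96 hours.

An EGFR siRNA at 10 to 20 nM with RNAiMAX is a dependable fallback, as A549 takes up siRNA readily.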